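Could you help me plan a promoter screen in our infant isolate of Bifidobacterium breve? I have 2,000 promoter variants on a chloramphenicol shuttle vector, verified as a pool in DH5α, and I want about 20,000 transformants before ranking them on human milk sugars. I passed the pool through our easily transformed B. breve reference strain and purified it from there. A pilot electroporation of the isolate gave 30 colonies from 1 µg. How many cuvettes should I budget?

Settle the DNA source before scaling up, because the reference strain may be costing you colonies. Restriction–modification systems differ within a species. Another strain's methylation can leave your isolate's sites exposed and possibly attract enzymes that cut methylated DNA, making it worse than no methylation. How often this happens is unsettled, so check it directly.

1. Transfer the original pool into dam⁻ dcm⁻ E. coli, keeping enough colonies to preserve diversity, and purify it. This is your default, since DH5α adds its own methylation. If you have a restriction-deficient derivative of the isolate with intact methylation, prefer that host.
2. Grow the isolate anaerobically in MRS with cysteine and 0.2 M sucrose to an OD600 of 0.3–0.4. Chill, wash twice in cold 10% glycerol, and concentrate 75-fold.
3. From that one batch, hold 100 µL aliquots on ice for 15 minutes with 1 µg from each source, in triplicate. Include no-DNA controls.
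4. Pulse for about 5 ms in 1 mm cuvettes, starting at 1.5 kV and tuning later.
5. Recover anaerobically in 0.9 mL of broth for 2.5 hours at 37°C. Select for two to three days on 10 µg/mL chloramphenicol, if that suits your isolate.
6. Calculate efficiency as colonies ÷ (micrograms used × fraction plated). Keep the reference strain only if it beats unmethylated DNA.
7. Divide 20,000 by the best source's transformants per cuvette to get your budget.

If that number is impractical, remove the isolate's recognition sites from the vector, or build a matched donor by putting early stop codons in its restriction endonuclease genes, preserving the methyltransferase and specificity genes. This helps only for enzymes whose sites your plasmids carry, but gains can reach a hundredfold or more. Also confirm that the replicon works in your isolate, because no DNA source can rescue an incompatible one.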